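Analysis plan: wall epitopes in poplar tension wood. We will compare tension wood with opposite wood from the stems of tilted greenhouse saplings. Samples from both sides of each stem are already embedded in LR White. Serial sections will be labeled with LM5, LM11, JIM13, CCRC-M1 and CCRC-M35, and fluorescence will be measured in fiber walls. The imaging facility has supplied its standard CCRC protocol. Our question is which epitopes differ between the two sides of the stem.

**Buffer assignment.** LM5, LM11 and JIM13 will be processed at 100 mM NaCl. The 500 mM usual in CCRC protocols can make these rat antibody series bind inconsistently, so a common buffer could lead us to score an epitope as scarce when it is present. Good labeling by the mouse CCRC antibodies would not reveal that error.

**Labeling.** Both buffers will contain 10 mM potassium phosphate at pH 7.2. We will add NaCl at 5.84 g/L for the rat antibodies and 29.2 g/L for the CCRC antibodies, and the groups will never share a slide. Every buffer wash and each secondary dilution will use the assigned buffer, because bound primary remains exposed to salt during both. Blocking and primary solutions will also match, as a precaution. Each antibody's buffer will be fixed across all trees and wood types and will be reported.

**Preliminary check.** Support for this choice is an informal observation in Arabidopsis, without a measured effect or an established optimum. We will therefore first label replicate consecutive poplar sections at both concentrations with each rat antibody. Lots, dilutions, timing and exposure will be identical. Each condition will include known positive tissue and a no-primary control, so that increased background is not counted as improved binding.

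**Decision rules.** Recovery of specific signal at 100 mM will identify salt as limiting, and any high-salt labeling with that antibody will be redone. Weak positive tissue under both conditions will prompt checks of the anti-rat secondary and the primary. Where positive tissue is bright at 100 mM but the wood remains faint, we will record low epitope accessibility.

**Interpretation.** Low accessibility will not be equated with low polymer content, since masking or substitution may prevent binding. No claim of reduced xylan or galactan will rest on LM images acquired only after high-salt processing.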